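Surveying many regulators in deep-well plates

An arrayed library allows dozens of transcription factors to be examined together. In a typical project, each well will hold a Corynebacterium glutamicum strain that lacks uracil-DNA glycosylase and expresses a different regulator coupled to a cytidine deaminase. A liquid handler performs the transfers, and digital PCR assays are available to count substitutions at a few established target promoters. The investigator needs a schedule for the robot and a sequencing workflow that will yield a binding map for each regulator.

The schedule should include repeated sampling, because the final plate may hold less signal than an earlier one. It seems natural that permanent mutations should build up with every transfer. Yet each well is also a growth competition, and editing can reach its height after roughly a day and then subside across the target promoters despite fresh inducer. The likeliest reason is that heavily edited cells leave fewer descendants, taking their harmless edits down with them. Small dilutions do not guarantee protection.

1. Build each fusion with a highly active deaminase and a short linker, at the terminus farther from the DNA-binding domain.
2. Begin induction at an OD600 of about 1.0. Program a fivefold dilution into fresh inducer every 12 hours, which allows about 2.3 generations per transfer.
3. Freeze a plate of pellets at every transfer, covering at least 12, 24, 36 and 48 hours.
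4. Find the peak. Identify the most edited base at several strong and weak known promoters by Sanger sequencing, and follow it through the series by digital PCR. Do this for every regulator with known targets, since wells may differ. For the remainder, use 24 hours unless the measured wells suggest otherwise. That default is not established across hosts, enzymes or culture formats.
5. Sequence peak pellets from three independent cultures per regulator at around 100-fold coverage. Accept C-to-T and G-to-A variants present in all three, subtract those in the parent, empty-vector and deaminase-only controls, and flag sites that recur among unrelated regulators.
6. Look for motifs within 100 bases on each side of promoter edits, and verify new sites by a binding assay. Be prepared for up to about half to fail.

The resulting percentages do not measure binding strength. A sparse map also does not show that a regulator has few targets, particularly for small repressors, which this approach can serve poorly.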